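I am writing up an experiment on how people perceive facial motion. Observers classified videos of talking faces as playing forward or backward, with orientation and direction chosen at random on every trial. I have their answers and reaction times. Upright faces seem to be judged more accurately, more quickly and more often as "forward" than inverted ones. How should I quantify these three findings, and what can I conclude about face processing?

A quick write-up would credit all three to face processing, when two could come from mixing the orientations. Observers may associate a normal-looking, upright face with "forward", and orientation changes may disproportionately delay inverted responses. Mixing could plausibly account for a few tenths of a standard deviation in criterion and several percent in speed.

For each observer and orientation, compute d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Here H and F are the rates of "forward" responses to forward and backward videos, and z is the inverse cumulative normal. Compare both measures and log reaction times across orientations, and each c with zero. Report the sensitivity advantage, which tends to hold in either design, but state that the other differences may reflect response association and switching costs.

Before claiming more, run a control with each orientation in its own block, half the observers starting with each, and direction balanced and randomized within blocks. Because these explanations remain unproven, ideally assign new observers randomly to mixed or blocked sessions with equal trial counts and test the design-by-orientation interaction.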